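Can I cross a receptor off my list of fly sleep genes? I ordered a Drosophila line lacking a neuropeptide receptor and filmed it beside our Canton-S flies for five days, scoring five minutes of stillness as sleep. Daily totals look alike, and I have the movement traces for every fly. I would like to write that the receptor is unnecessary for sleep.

Best answer: So far you can say only that these two lines sleep similar amounts. They differ at many loci, and one could be cancelling the receptor's effect. More flies would just measure that combination more precisely.

Worms offer a warning. The stock-center C. elegans ceh-17(np1) strain also carries fln-2(ot611). That allele or another background variant hides a shortage of molting sleep that emerges on outcrossing, so the stock needs genotyping and outcrossing before use. Whether your line has anything similar is unknown, but you can find out.

1. Backcross to your Canton-S for at least five generations, passing the mutation through females to allow recombination and following it by PCR.
2. Make it homozygous, then film it alongside Canton-S and the original line.
3. Regress sleep bout length on the preceding wake bout's length, genotype and their interaction, with fly as a random effect. In ceh-17 worms, the normal lengthening of sleep after longer activity is impaired even when totals look fine. Check that your control flies show that relationship first.

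A deficit seen only after backcrossing suggests a modifier and deserves a rescue experiment. A negative result in matched flies is worth reporting.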